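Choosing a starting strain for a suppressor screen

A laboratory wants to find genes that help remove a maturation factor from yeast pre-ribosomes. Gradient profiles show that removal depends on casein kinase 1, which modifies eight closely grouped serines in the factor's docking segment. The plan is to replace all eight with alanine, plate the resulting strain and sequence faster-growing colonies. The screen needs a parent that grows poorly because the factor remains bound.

Growth and gradient profiles reflect both kinase-triggered departure and spontaneous detachment. Eight alanines may block the first while accelerating the second, leaving nothing to suppress. Therefore, construct partial mutants alongside the complete one, starting with conserved serines spaced three residues apart and overlapping pairs of them. Screen from the slow-growing strain with the greatest particle retention, however few substitutions it carries. Evidence for this masking is limited to one factor, and the mechanism is inferred. If the complete mutant grows better, check whether its protein is more easily extracted with salt.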